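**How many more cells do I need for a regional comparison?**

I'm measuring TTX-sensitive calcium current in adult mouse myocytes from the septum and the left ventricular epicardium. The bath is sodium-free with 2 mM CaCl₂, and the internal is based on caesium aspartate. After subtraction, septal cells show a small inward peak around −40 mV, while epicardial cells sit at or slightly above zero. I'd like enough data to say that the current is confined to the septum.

Most people would patch more cells and average, but that only measures the same mixture more precisely. Your caesium escapes through Na⁺ channels, and TTX blocks that along with calcium entry. The subtraction thus contains both currents, and the outward one can win even where calcium is entering.

Spend those cells on repeating both regions with impermeant N-methyl-D-glucamine (NMDG⁺) inside. Use 150 mM NMDG, 5 mM EGTA and 4 mM Mg-ATP, taken to pH 7.3 with HCl. Keep caesium, potassium and sodium out of both solutions, including titrants.

Run 5 mV steps from −90 to −25 mV, holding at −100 mV, before and during at least 10 µM TTX. Subtract, normalise to capacitance and compare the curves. Check for outward traces before pooling, since they suggest incomplete dialysis or drift.

Unmasking has only limited support, from septum and apex, so see whether your epicardial cells reveal an inward current that disappears when held at −50 mV. Your present recordings cannot establish that they lack one.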